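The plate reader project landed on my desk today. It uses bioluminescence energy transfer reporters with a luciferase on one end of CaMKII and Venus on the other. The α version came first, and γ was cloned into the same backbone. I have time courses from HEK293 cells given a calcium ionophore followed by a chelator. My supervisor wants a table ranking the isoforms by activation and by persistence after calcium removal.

Persistence depends on one subunit phosphorylating the next within a ring. If our bulky tags hinder ring formation in just one isoform, that reporter should relax sooner and may peak lower. Taking an emission ratio would cancel expression differences while leaving this fault untouched.

Green Camui gives me reason to check, since its design suits α but apparently impairs β assembly. That is lysate evidence from another reporter, so I must test ours directly.

Venus lets me follow both constructs by fluorescence on a Superose 6 column. I'll inject ultracentrifuged lysates, with Venus-only fusions of α and γ as standards, and integrate the peaks. Material trailing its standard is smaller than a holoenzyme, and a denaturing gel will tell me whether it has merely been cleaved.

Should either reporter assemble badly, I'll try new linkers or coexpress untagged kinase, then rerun both column and plate. If the gap closes as assembly recovers, the tagging probably caused it. Until assembly is verified and amplitudes are calibrated, my table can rank only the reporters.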